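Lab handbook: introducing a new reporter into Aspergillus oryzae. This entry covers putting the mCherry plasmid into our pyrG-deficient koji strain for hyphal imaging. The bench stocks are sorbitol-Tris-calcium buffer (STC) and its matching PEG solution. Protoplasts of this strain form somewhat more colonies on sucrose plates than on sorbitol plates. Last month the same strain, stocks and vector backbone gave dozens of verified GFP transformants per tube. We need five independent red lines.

Transformant counts depend both on DNA delivery and on regrowth, and the sugar that suits one can be poor for the other. In Ilyonectria, for instance, sorbitol or sucrose buffers can give almost nothing where 200 g/L mannitol with 40% PEG4000 works. A fungus with no working protocol therefore calls for crossing those three sugars with 20%, 40% and 60% PEG and counting transformants.

Our strain already transforms well in these very stocks, however. Exchanging the reporter gives no reason to reopen the choice of sugar, so follow the usual procedure.

1. Prepare protoplasts with last month's culture age and enzyme mixture, because both affect how many cells are released.
2. Wash them in sorbitol STC, count them and adjust to the usual density. The sorbitol keeps them from bursting, and a fixed density makes runs comparable.
3. Set up tubes with the mCherry plasmid, the GFP plasmid and no DNA. The GFP tube checks that this batch is competent, while the tube without DNA reveals background growth.
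4. Add the established PEG solution slowly and keep the recorded incubation times, since protoplasts are fragile and these conditions are known to work.
5. Plate on the usual stabilized minimal medium without uridine or uracil to select for the marker. Better regrowth on sucrose concerns the plates and is no reason to alter the buffer.
6. Pick about ten colonies and purify them through single spores, because primary colonies can contain mixed nuclei.
7. Check PCR and fluorescence against the parent after subculturing, so that the five lines you keep are stable.

If only the mCherry tube fails, examine that DNA preparation. If the GFP tube also fails, check the protoplasts and the freshness of the stocks.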